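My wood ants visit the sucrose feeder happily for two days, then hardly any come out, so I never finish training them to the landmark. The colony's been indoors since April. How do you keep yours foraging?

Most likely they're full. A lab colony needs little sugar, and two days at a feeder can fill the crops of the foragers and their nestmates. Remove all sugar from the nest, including honey and fruit, for three to five days before training, and always leave water. Extend that towards a week if they remain uninterested, but feed them if workers become sluggish or deaths rise.

Then make the training feeder their only sugar source. Offer small drops of roughly 20 to 30% sucrose during sessions of an hour or two, and remove it afterwards. Paint mark 15 to 20 keen foragers and admit only those, so that a crowd can't fill the colony on the first day. Let each go home and unload between runs, because an ant with a full crop has no reason to search. Keep giving dead crickets or mealworms about twice a week, after sessions.

The next possibility is season and colony condition. Wood ants can wind down in late summer and autumn even indoors, and a fragment without a queen or brood has little demand for food. Aim for about 22 to 25°C, a steady 12 to 16 hours of light and slightly damp nest material, and train at the same time each day.

To tell which it is, put a drop of sucrose beside the nest entrance when visits fall off. If they ignore it but become keen after several days without sugar, it was satiation. If they drink eagerly there but avoid the arena, look for rough handling, vibration or a stale feeder, and let them walk onto a card for transfers. If they stay clustered and uninterested after a week without sugar, the colony has probably wound down.

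In that case, collect fresh workers with brood if the season and local protections allow. Otherwise, feed them well, cool them gradually and overwinter them moist at about 5°C for three months or so.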